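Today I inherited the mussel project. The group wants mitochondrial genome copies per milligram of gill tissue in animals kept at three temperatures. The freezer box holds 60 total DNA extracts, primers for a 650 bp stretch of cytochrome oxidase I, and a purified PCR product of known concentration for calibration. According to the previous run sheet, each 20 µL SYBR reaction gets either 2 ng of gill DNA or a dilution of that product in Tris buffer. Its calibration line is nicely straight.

What catches my eye is a 650 bp target calibrated against wells with almost no DNA in them. A million copies of that fragment weigh less than a picogram, thousands of times less than a gill sample. Long products can amplify poorly in such sparse reactions, even from linear templates. If my calibrators lag, I will credit the mussels with too many mitochondrial genomes. The straight line cannot reassure me, because it never compares calibrators with tissue DNA.

So I will give every well a background of unrelated DNA. I would rather use pUC19 than salmon sperm DNA here, since these primers might recognize fish mitochondria. I will still search the plasmid for primer sites.

It belongs in the common master mix, so that calibrators, extracts and negative controls all receive it. My starting recipe is 10 µL of 2x mix, each primer at 0.2–0.4 µM, 1 µL of carrier at 1 ng/µL, template and water to 20 µL. That gives 0.05 ng/µL.

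I know of support for this only from one laboratory's microbial and soil work, and it depends on the mix, so I need a pilot. I will run both ends of the dilution series and several gill extracts at 0, 0.025, 0.05 and 0.1 ng/µL, going no higher because excess carrier seems to distort baselines.

To judge it, I need each well's own efficiency. I will export unsubtracted fluorescence, normalized to ROX if present, and have LinRegPCR find the baselines. Fitting log10 fluorescence against cycle through four to six exponential cycles gives a slope, and 100 × (10^slope − 1) gives the percentage. The smallest dose that brings calibrators and gills together between 70% and 110% wins.

Before reporting, I will check that copy estimates hold steady across a tenfold span of thresholds, that negatives remain negative and that melt peaks have not moved. Inhibition gets its own test.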